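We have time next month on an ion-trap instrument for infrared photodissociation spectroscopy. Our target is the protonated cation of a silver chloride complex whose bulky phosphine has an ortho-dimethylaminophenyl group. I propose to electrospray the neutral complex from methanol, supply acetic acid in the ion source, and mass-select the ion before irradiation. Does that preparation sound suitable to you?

Yes, that route gives the protonated cation with silver attached. Special handling is needed when you want the ammonium complex in dichloromethane solution, where triflic acid strips out the metal and you would use HCl at −70 °C instead.

Your ions are made in the source and studied in the gas phase, so cold HCl is unnecessary. Indeed, spraying the HCl mixture is said to yield only protonated ligand. Keep your methanol and acetic acid conditions, match the mass and silver–chlorine isotope pattern as usual, and select that ion for irradiation.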